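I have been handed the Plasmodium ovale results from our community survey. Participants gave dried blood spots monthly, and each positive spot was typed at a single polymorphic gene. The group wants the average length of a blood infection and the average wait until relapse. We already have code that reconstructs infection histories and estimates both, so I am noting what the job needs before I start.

With only one gene typed, a relapse can look identical to an infection that never left. In vivax, such models tend to chop long infections into short relapsing ones, underestimating both quantities I need. That evidence does not cover ovale, so I will check. I will simulate our monthly visits with true durations up to several times my estimate, refit with unchanged priors, and see which truths give answers like mine. Unless long durations are recovered, I will present both averages as probable lower bounds, however narrow their intervals.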